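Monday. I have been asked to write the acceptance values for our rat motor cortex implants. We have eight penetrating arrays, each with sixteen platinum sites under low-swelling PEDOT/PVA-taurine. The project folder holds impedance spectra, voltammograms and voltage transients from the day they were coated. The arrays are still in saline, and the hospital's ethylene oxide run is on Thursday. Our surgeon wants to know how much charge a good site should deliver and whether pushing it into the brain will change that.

I could copy the limit from the folder, but those transients describe a coating that has yet to be dried and gassed. I should expect a lower charge injection limit afterwards, even with a cool cycle and a covalently bound dopant. A quick voltammogram will not settle it, because storage capacity can look intact at first while pulse performance has slipped. The essential booking is therefore time on the pulse rig after Thursday.

First I will soak the arrays for 24 hours in buffered saline and record impedance, storage capacity and injection limit. For the limit, I will use charge-balanced biphasic pulses of 100 microseconds per phase. I subtract the immediate access voltage from the voltage ending the cathodic phase, and turn up the current until that difference reaches −0.6 V against Ag/AgCl. Current times phase width, divided by geometric area, gives the limit.

Next come drying, sterilisation, aeration and complete rehydration, followed by identical measurements on the same arrays. I will keep two out of the steriliser and only dry and rewet them. The evidence for this loss is slim, and I cannot assume that the gas is what causes it.

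Can I just knock off a percentage? No such factor is established. I will average the sites on each array and divide after by before to learn our own loss. The acceptance values and tolerances will come from the sterilised arrays alone.

For the surgeon's second question, I will drive sterilised test arrays into 0.6% agarose at 2–6 mm/s, measuring in the gel and after withdrawal. I expect little extra change. Comparing with the folder would wrongly blame insertion for processing losses.

I also need the microscope, since a detaching coating can read well, and agarose can miss failures that occur in brain. My handover will say to insert dry, avoid reinsertion and recheck polarisation in the animal at our intended pulse width.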